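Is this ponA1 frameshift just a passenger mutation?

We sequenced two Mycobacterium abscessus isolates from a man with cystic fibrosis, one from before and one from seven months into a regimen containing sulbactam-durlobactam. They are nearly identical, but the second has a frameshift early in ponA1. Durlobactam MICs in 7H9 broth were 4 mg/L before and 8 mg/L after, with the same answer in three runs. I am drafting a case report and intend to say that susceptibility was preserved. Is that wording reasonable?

Hold that sentence until you have tested the pair by agar dilution. Your results are just what a resistant isolate could look like.

PonA1 is a penicillin-binding protein, and although it sounds backwards, losing a drug target can confer resistance. Without functional PonA1, M. abscessus can grow on agar at more than sixteen times its original durlobactam MIC, yet its broth MIC at most doubles. Your three runs show that the broth reading is reproducible. They cannot reveal resistance that broth does not display.

Make a twofold durlobactam series in Middlebrook 7H10 agar in 48-well plates, covering roughly 1 to 128 mg/L or higher, with drug-free growth controls. Bring both isolates and a susceptible reference to an OD600 of 0.05, then place 15 µL on each well, all in the same session. Incubate for five days. A sensible temperature is 37 °C, though you should validate it and your reading rules locally, including what to do about faint films or single colonies.

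The MIC is the lowest concentration that stops visible growth, and the type strain should come out near 8 mg/L. Divide the month-seven value by the pretreatment value. If the rise is at least fourfold and recurs with fresh cultures, describe it as reduced susceptibility. Growth in the top well makes your ratio a lower bound. Your sequencing has already dealt with relatedness.

For now, I would write: "Broth testing cannot exclude durlobactam resistance in this isolate. PonA1 loss causes high-level resistance on agar in laboratory strains, and agar testing is pending."

Be modest about the implications. The fourfold rule is not a clinical breakpoint, and the effect has been established in only one genetic background. Biofilm-like growth in the lung makes it plausible that this matters clinically, but its effect on outcomes and on durlobactam–β-lactam combinations is unknown.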